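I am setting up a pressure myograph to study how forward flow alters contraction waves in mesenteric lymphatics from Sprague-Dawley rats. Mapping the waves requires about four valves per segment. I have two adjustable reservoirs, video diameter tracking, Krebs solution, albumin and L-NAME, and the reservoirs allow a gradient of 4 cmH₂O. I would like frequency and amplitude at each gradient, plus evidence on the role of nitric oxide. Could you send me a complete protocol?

Flow responses arise when fluid shears the endothelium and releases nitric oxide. Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), where μ is viscosity and D is internal diameter. Length therefore costs you shear. This probably explains why healthy four-valve segments rarely slow in plain albumin saline at your gradients. Steps 1 and 5 matter most.

1. For mapping, add 1 mM L-arginine to Krebs containing 0.5% albumin, and fill the tubing, pipettes and lumen with it. Most long segments should then lose both frequency and amplitude during flow, and some may stop.
2. Mount each vessel on resistance-matched pipettes with tips near 100 µm outer diameter. Equilibrate at 37°C and 3 cmH₂O for 45–60 minutes. Superfuse with albumin-free Krebs while recording.
3. Set inlet/outlet pressures to 3/3, 4/2 and 5/1 cmH₂O, giving each two minutes. Express frequency and amplitude relative to baseline.
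4. Restore 3/3 and wait up to ten minutes. Keep only vessels that regain at least 75% of their baseline amplitude.
5. Study the mechanism in a separate set without arginine. Choose two-valve segments, since most respond natively, with frequency falling by roughly half. Run the pressure series, add 100 µM L-NAME to the bath for 20–30 minutes, and run it again. Arginine often defeats this dose, so blockade in your mapping vessels would be uninterpretable. Do not compensate with 1 mM L-NAME, which progressively weakens pumping without any flow.
6. If a vessel ignores flow, apply 1–10 µM acetylcholine without L-NAME and look for slowing of about 30%. Then try flow in a short segment. If both work, suspect low shear rather than injury.

Report the mapping responses as arginine-enhanced. The supporting evidence is thin and the shear explanation is inferred, so pilot your setup. Wider pipettes or larger gradients might let you omit the supplement.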